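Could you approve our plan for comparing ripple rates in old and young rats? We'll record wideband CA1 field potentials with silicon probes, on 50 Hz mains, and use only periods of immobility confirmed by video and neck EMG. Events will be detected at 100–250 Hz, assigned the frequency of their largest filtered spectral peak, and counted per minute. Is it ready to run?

Movement artifact is the familiar objection, and your video and EMG screening deals with it.

My hesitation is that your frequency measurement can hardly disagree with your detector, since both see the same slice of spectrum. A short oscillation occupies a wide range of frequencies. It can reach into that slice from outside, and once its centre has been filtered away, it looks as if it belongs.

In human intracranial recordings filtered at 80–500 Hz, around a fifth of accepted events can really peak below the band. I can't transfer that figure to rats, but CA1 produces gamma, and I suspect that bursts near 85 Hz could trip your detector. They would raise your ripple counts, and an age difference in gamma could pass for one in ripples.

Passing the filter doesn't prove that an event lies within its band, so add a check first. In both age groups, cut one second of unfiltered signal around each detection and compute a Stockwell spectrum at the envelope maximum. Search from 60 Hz upward, accepting peaks that a trough separates from slower activity, and compare borderline estimates with raw cycle spacing. This should show whether slower bursts are getting in. Count any that peak below 100 Hz separately, and compare the ages on each count.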